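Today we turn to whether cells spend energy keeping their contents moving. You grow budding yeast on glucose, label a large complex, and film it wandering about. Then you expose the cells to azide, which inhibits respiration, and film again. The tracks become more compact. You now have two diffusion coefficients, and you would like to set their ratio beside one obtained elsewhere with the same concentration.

First ask how each culture met the azide. Adding it directly slows particles about twice as much as supplying it in glucose after a sugar-free wash. You might expect washing to add stress, but it weakens the effect. Direct addition acidifies the cytosol more, which may be why, though the evidence is correlative. So treat delivery as an experimental variable. Fix one protocol, or run both side by side, and compare them by measured ATP, cytosolic pH and cell volume. Neither ratio alone shows that ATP drives the motion.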